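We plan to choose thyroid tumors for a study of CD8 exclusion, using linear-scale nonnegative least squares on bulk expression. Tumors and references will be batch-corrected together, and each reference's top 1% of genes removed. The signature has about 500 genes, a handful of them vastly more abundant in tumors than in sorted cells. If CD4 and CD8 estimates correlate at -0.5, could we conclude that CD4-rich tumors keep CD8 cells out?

Batch differences would be most people's objection, but your joint correction addresses those. My concern is that two near-identical explanations are bidding for the same evidence, so credit awarded to one is withheld from the other. In peptide searches, a wrong sequence of the right mass can win a spectrum, and the true peptide goes unreported.

Your bidders are the CD4 and CD8 references. Under squared error, one towering gene can award much of their common signal to whichever accommodates it best. Your supposedly excluded tumors might contain plenty of CD8 cells.

So you couldn't conclude that yet. A correlation of -0.3 or below can come from a few genes overexpressed in the tumors, which trimming references won't catch. Take the top remaining signature gene in each tumor, remove their union from every tumor and the reference, and refit until r exceeds -0.3, pruning again each round. Don't report that final value as biology, since you stopped on it. Choose tumors from the refitted estimates, and test for an inverse relationship by staining both subsets.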